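Chromatin immunoprecipitation is meant to tell you how much of a protein sits on DNA. To ask whether it needs the cofactors CBP and p300, you destroy them and measure again. But their removal can boost production of your protein from an introduced gene, and the surplus possibly conceals weaker binding.

Now take worms stained with a dye for superoxide. Put the sulfide donor GYY4137 on the same plate and they barely glow. You might announce a powerful antioxidant, yet the donor probably just disables the dye, through chemistry that remains unknown.

One reading errs upward and the other downward, by different mechanisms. In each, though, the treatment has reached an ingredient of the measurement.

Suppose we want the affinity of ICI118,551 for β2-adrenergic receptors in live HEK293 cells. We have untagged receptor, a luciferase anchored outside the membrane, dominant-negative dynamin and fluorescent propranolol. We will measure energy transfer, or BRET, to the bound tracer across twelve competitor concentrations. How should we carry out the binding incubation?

Ask which ingredients our competitor could reach. The tracer corresponds to the worms' dye, and surface receptor to the protein on DNA. More receptor means more signal, even at unchanged occupancy. You couldn't deduce the direction beforehand, but at room temperature low doses of this competitor raise BRET, possibly by sending receptors to the surface. The resulting hump spoils your affinity estimate.

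Notice that the dynamin mutant won't save you, because it only stops receptors leaving. Nor can you separate drug from dye, as you might with worms, since they have to compete. What works here is cold. Incubate with 300 nM tracer and the competitor for two hours on ice, add substrate, and read before the plate warms much. Check that the curve only descends, and convert its IC50 to Ki with a tracer Kd also measured on ice.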